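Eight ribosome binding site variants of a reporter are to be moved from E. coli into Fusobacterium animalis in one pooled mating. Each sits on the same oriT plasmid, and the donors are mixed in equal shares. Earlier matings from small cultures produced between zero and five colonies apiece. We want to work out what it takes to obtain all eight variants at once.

Use billions of recipients, exposed to 12% ethanol for 15 minutes and washed before mixing. To see why, let N recipients acquire plasmid with probability p. Each variant is absent with probability exp(−Np/8), so limiting any absence to 5% requires Np ≈ 8 × ln(160) ≈ 41. Untreated, p is 10^-8 to 10^-7, making N about 0.4 to 4 billion. Ethanol may quadruple p, whereas 42°C heat offers no dependable increase. That factor rests on one strain, so verify it against untreated portions, comparing survival and total colonies.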